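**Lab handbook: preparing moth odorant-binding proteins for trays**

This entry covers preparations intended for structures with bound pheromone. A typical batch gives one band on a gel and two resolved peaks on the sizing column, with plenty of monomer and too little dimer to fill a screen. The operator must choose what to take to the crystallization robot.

Most people would take the biggest peak, but abundance does not predict crystallization.

1. Refrigerate a third to a half at several mg/mL, because dimer can become dominant within days. Separate and screen the remainder now.
2. Check the reserve's peak ratio daily for at least three days, because this behaviour is not established for every protein. Stop if it deteriorates.
3. Refractionate at the plateau to collect the extra dimer.
4. Screen both pools immediately and separately, even if they interconvert, because only one may crystallize, and only while fresh.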